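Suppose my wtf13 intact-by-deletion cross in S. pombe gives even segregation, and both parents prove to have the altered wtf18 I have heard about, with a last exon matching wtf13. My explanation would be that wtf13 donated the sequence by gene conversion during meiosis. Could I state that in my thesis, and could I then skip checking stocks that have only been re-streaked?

You can call that origin likely, but you cannot state it as fact or use it to exempt stocks.

Work forward from how the count arises. The wtf13 poison kills spores that lack protection. The spontaneous allele wtf18-2 supplies an antidote to spores inheriting it, and this depends on its driver-matching exon 6. With two carrier parents, every spore inherits protection, so wtf13 transmission falls from nearly nine tenths to about half. That suppression is established, and you can say so plainly.

Now ask what history those observations require. The spore count depends only on which allele is present, and the sequence shows only the finished change. Neither dates the event or proves its mechanism. Gene conversion during a cross fits, but the change could also have occurred during mitotic growth. It follows that a stock is not cleared by having only been re-streaked.

Write that the allele "probably arose by gene conversion from wtf13, although the mechanism and timing are unproven." Sequence the closest antidote-only paralogs in both actual parents of future tests, and delete wtf18-2 from both present parents before repeating this cross.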